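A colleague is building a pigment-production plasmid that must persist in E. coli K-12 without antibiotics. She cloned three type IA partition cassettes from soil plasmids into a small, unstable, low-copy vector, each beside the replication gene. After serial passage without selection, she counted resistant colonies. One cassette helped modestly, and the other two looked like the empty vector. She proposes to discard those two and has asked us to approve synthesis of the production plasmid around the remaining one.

The order should wait, because these counts cannot yet rank the cassettes. ParB loads at parS and spreads into adjacent DNA, where it can silence replication or resistance genes. A cassette that partitions well may therefore harm this vector enough to cancel its own benefit. Terminators do not stop spreading, and spacers are unreliable because ParB can travel several kilobases. She should retest with protein roadblocks.

1. Confirm that the empty vector is rapidly lost in the intended strain.
2. Rebuild each insert in this order: lac operator, cloning site, complete partition operon with its promoter and accessory genes, parS, cloning site, lac operator. Use one symmetric, high-affinity operator per side.
3. Leave the origin, replication genes, marker and reporter outside the operators.
4. Put lacIq on the backbone. This is the decisive step, because the barrier is bound LacI and the host's supply cannot be relied on. With operators alone, a working cassette can vanish from most cells within 20 generations, whereas extra repressor can let most keep it.
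5. Grow without IPTG or other lac inducers, which release LacI.
6. Passage empty and cassette-bearing vectors, each with and without lacIq, in three independent cultures without antibiotic.
7. Plate nonselectively at 0, 20 and 40 generations, and divide plasmid-bearing colonies by all colonies. Check any color scoring against replica plating.
8. Measure copy number by qPCR to look for effects on replication.

She should then choose among the cassettes by how far each lacIq construct exceeds the empty lacIq vector. Stabilization seen only with lacIq suggests that spreading hid the activity, in which case the production plasmid may need the same protection.

Support for this design is narrow, and the blocking is inferred from retention rather than observed directly. She should therefore repeat the controls on the final plasmid.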